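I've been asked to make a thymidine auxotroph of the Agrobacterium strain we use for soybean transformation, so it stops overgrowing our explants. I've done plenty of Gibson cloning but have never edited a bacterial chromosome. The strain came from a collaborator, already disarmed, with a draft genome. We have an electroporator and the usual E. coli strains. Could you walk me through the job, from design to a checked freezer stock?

I'd delete thyA by sacB allelic exchange, allowing about a month.

- Locate thyA and confirm kanamycin sensitivity. Use pK18mobsacB, or gentamicin-selected pJQ200SK if resistant.
- Gibson-assemble 750 bp flanks into an in-frame deletion, sparing neighboring folA, and sequence it.
- Electroporate 1 µg, recover for three hours, and select on 50 µg/mL kanamycin at 28°C. If nothing grows, conjugate from S17-1.
- Confirm integration by PCR. From here, add 150 µg/mL thymidine to everything, or you'll lose the mutants.
- Grow overnight without antibiotic, then plate dilutions on 5 to 10% sucrose.
- Patch 50 colonies for kanamycin sensitivity and, on minimal medium, thymidine dependence.
- Restreak twice, sequence using primers outside the flanks, and confirm the vir plasmid remains.
- Freeze in 20% glycerol at −80°C.

If your strain never gives true integrants, a replicating pVS1 donor may help by allowing longer for recombination. Put FRT-flanked spectinomycin resistance and GFP between the flanks, with sacB and a red reporter outside. Grow without antibiotic, plate on spectinomycin, sucrose and thymidine, PCR-check green-only colonies, then excise the cassette with Flp.

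Finally, compare soybean transformation against the parent, supplying thymidine during cocultivation and omitting it afterward.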